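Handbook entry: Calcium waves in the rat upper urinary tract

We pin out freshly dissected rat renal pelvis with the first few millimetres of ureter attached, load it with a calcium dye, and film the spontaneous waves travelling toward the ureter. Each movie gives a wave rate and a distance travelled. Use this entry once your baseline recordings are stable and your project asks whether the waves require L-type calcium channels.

1. Assign separate preparations to nicardipine, isradipine, TTA-A2 and time-matched vehicle. Dihydropyridines can give opposite answers in mice, although evidence is limited and rats need checking.
2. Increase concentrations tenfold from 1 nM to 10 µM, waiting ten minutes and recording five, because selectivity depends on dose.
3. Take submicromolar suppression by both dihydropyridines as support for L-type dependence. Isradipine alone is ambiguous because it also inhibits T-type channels, whose contribution TTA-A2 tests.
4. Never call surviving waves L-type independent, because the less sensitive Cav1.3 may remain active.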